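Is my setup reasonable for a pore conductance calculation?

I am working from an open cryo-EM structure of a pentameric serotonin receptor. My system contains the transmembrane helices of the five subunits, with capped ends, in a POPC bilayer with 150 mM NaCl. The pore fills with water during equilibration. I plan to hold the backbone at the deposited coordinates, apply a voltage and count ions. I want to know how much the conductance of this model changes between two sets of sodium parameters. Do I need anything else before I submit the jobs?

Your model has no extracellular domain, so both mouths of the pore face bulk solution. That makes your plan suitable as it stands.

Holding deposited coordinates can cause trouble in a complete receptor. There, ions may enter mainly through side windows between the extracellular subunits, and these can be too narrow in a cryo-EM model even when the pore is open. Freezing them can make inward current severalfold too small. Such a system needs about a microsecond without backbone restraints or voltage, followed by voltage runs restrained to relaxed, open snapshots. You have no such windows to relax, and releasing your helices would risk losing the pore geometry that you want both parameter sets to share.

Go ahead as follows.

1. Restrain the backbone to the deposited coordinates at 5 kcal/mol/Å². Equilibrate the lipids, water and ions with each parameter set, and confirm that the pore stays wet.
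2. Keep the salt concentration, temperature and restraints the same in both systems.
3. Apply 0, ±100 and ±250 mV with a field E = V/Lz, where Lz is the box height.
4. Run at least three replicates of 150 ns at each voltage, and extend them if few ions cross.
5. Divide the net charge transferred by the elapsed time to obtain each current. The value at 0 mV should be zero within noise.
6. Fit the inward and outward slopes separately. Judge the difference between parameter sets against the scatter among replicates.

Report the results as conductances of the isolated pore in its deposited conformation. They will tend to exceed that of the intact receptor, because the missing domains add resistance. Your question concerns two parameter sets in one fixed model, and this calculation answers it directly.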